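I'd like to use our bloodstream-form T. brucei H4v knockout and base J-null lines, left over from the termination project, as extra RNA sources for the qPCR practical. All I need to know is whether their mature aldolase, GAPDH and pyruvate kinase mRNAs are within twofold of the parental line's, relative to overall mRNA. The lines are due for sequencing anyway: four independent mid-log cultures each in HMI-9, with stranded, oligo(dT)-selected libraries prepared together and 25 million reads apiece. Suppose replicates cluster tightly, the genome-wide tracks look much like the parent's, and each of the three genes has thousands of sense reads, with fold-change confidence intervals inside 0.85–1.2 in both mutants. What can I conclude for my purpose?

The quantity I need is the share of mature mRNA contributed by each of three abundant transcripts, with a twofold tolerance. Four independent cultures and thousands of sense reads give good precision, and intervals inside 0.85–1.2 sit comfortably within 0.5–2. That would be positive evidence of similarity, unless the preparation concealed a relevant difference.

Oligo(dT) selection removes ribosomal RNA, but it also discards much unprocessed and readthrough RNA, which is where losing H4v or base J might show most clearly. Parent-like tracks therefore cannot establish normal termination. Here, though, the retained fraction is the one I care about. Polyadenylation is coupled to trans-splicing in trypanosomes, so these sense reads should overwhelmingly represent mature messages, and strandedness keeps antisense products out of the counts.

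Selection can also favor longer tails and the downstream ends of degraded transcripts. But I am comparing each gene with itself in libraries prepared together, so those biases should largely cancel. Hiding a twofold change would require an almost exactly compensating change in capture across replicates, which seems far-fetched. Normalization would conceal a uniform change in mRNA per cell, but the question is explicitly relative to overall mRNA.

The glucose in HMI-9 and the culture density can influence glycolytic expression, yet all lines share the medium and were harvested in mid-log growth. Reads from near-identical tandem gene copies may be impossible to assign individually, but their combined abundance is what an ordinary qPCR assay would measure anyway.

Given those results, I would conclude that mature aldolase, GAPDH and pyruvate kinase mRNAs are well within twofold of parental levels in both mutants, relative to overall mRNA, under these culture conditions. I would use both lines for the practical, harvesting the class material at mid-log in the same medium, with no further validation experiment. For that limited purpose, I would be very sure of the conclusion.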